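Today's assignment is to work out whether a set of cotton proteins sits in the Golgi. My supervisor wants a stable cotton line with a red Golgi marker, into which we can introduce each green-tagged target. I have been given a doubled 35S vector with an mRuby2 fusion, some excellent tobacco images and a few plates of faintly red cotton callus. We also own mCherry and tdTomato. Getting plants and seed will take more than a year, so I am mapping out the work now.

Fluorescent proteins of one color can behave differently as cotton regenerates, even in an identical vector. G3GFP matches sfGFP and Clover in callus, then pales in embryos while they stay bright. Among the reds, mRuby2 shines in tobacco but is weak in cotton callus and barely visible in embryos. Trusting our tobacco pictures could cost me the year.

First, I will rebuild the marker with mCherry, which holds its signal. Although tdTomato is brighter and better for screening, it is twice the size, which is a drawback in a fusion. The targets will get sfGFP or Clover.

Second, I will check the new construct transiently, just to see that it works. Any unproven red we want to try will be regenerated beside mCherry with the same backbone and promoter.

Third, and most important, I will follow several independent lines through callus, stage-matched embryos and organs. I will hold the red settings constant, subtract empty-vector background and divide candidate brightness by mCherry brightness. A decline across lines after differentiation implicates the variant. Only if both dim will I turn to the promoter or tissue, because doubled 35S can be strongly active in four-month somatic embryos. This also checks the advice in our own material, as the rankings are qualitative, rest on one cultivar and may include insertion effects.

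Fourth, I will run PCR and a western blot on faint material before writing it off.

Fifth, I will verify that red signal and the transgene are inherited together.

Then I can infiltrate each green target into cotyledons of the marker line and isolate protoplasts two to three days later. Cells with both colors should be much more common than after infiltrating two constructs together, though still a small minority, so I will prepare plenty.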